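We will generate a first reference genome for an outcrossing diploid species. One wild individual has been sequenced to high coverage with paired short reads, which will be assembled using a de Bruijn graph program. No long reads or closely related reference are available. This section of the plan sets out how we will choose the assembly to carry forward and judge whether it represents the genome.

Reads map to their own allele when both alleles are assembled, which lowers depth and apparent heterozygosity. Length cannot establish completeness, because one minor parameter change can fragment a heterozygous assembly, enlarging it by roughly half while losing genuine sequence. We will therefore assemble across adjacent settings, remap and deduplicate the reads, and compute depth and SNPs per base. Expected heterozygosity and haploid size will come from raw k-mers, and expected depth from mapped bases divided by that size. Joint deficits will flag expansion, and local joint excesses will flag collapse. We will retain a contiguous assembly matching expectations.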